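A bacteriologist would naturally assume that a culture growing in kanamycin carries its resistance plasmid. In *Rhodopseudomonas palustris*, with certain constructs, most cells apparently don't. Slow, incomplete killing may let plasmid-free cells persist, and the culture gives less product than intended.

Healthy growth also misleads after an editor is delivered to mammalian cells with polyethylenimine. The edited fraction can dwindle, probably because edited cells absorbed the most toxic reagent and their neighbours overtake them. The common pattern is that thriving cells needn't be the modified ones.

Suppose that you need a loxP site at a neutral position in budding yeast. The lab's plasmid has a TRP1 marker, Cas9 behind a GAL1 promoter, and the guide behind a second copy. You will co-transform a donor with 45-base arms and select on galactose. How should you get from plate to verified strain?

Selection here demands only a marker, while the useful cargo is a drain on the cell. Wherever the two can part company, cells with the marker alone have the advantage.

Growth without tryptophan, like growth in kanamycin, doesn't certify the cargo, and editing slows cells as the delivery reagent does. Promoter recombination probably removes editing machinery while retaining TRP1, so picking by vigour wastes your screen. Because the marker survives, stricter selection wouldn't help.

1. Confirm that the map shows two GAL1 promoters. If so, expect large colonies to be poorly edited, even at a neutral site. With just one, don't choose by size.
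2. Plate sparsely and incubate for four to five days at 30°C.
3. Pick eight to twelve small, well-separated colonies.
4. Screen by PCR from outside the donor arms, and sequence clean positives.
5. Remove the plasmid and check that growth matches the parent's.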